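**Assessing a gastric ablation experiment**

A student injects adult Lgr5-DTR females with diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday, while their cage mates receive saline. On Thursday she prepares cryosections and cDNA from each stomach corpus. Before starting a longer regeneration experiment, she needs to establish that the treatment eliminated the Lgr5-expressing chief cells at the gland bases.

The appropriate test is a count of cells containing gastric intrinsic factor (GIF). Measuring Lgr5 seems more direct, but this gene is a Wnt target and responds to its surroundings. Chief cell death elevates stromal R-spondin 3, which is thought to induce Lgr5 elsewhere in the gland, including the isthmus. By Thursday, compensation may be complete, so neither qPCR nor in situ hybridization need show a loss.

Sections are labeled for GIF, GSII and Ki67. GIF+ cells are counted in vertically oriented glands from corresponding regions, with GIF+GSII+ cells recorded apart. For each animal:

Depletion = 1 − (GIF+ cells per gland ÷ saline group mean)

Successful treatment leaves almost no basal GIF+ cells while controls keep theirs. A pilot should set the cutoff, beginning around 80–90%. Histology must confirm that cells are absent. Reduced Gif mRNA, elevated Rspo3 and increased neighboring Ki67 strengthen the conclusion, even with unchanged Lgr5.

Since the evidence is narrow and laboratories report differing outcomes, investigators should compare Lgr5 with GIF in their own time course.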